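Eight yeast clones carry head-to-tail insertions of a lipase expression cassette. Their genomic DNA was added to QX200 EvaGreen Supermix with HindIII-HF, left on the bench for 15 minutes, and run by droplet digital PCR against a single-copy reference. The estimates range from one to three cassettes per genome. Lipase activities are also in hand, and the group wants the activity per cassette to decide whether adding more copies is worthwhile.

Start with what a droplet reports. If a fraction p of droplets is positive, the mean occupancy is −ln(1 − p). This counts independently moving molecules. An array of k cassettes has k − 1 junctions, so cutting a fraction f of them gives an expected count of 1 + f(k − 1). Dividing activity by that count gives activity per cassette only when f approaches one. With no cutting or shearing, the answer is k times too high.

Adding enzyme does not establish f. HindIII-HF can barely cut in this supermix at room temperature. The evidence is limited, so check your own conditions.

Confirm that the enzyme cuts between cassettes and spares both amplicons. Prepare 22 µL reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA. Incubate for 15 minutes at room temperature or 37 °C, then run a gel alongside uncut DNA and a digest in the enzyme's own buffer. Recount using the condition that matches the digested smear, probably 37 °C before droplet generation. Calculate activity per cassette once blanks remain clean and a predigested sample agrees.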